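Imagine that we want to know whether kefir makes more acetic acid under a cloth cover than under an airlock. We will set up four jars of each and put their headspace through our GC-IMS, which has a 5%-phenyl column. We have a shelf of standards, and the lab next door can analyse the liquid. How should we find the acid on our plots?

You would normally match one standard, but ethyl acetate plus diacetyl can counterfeit three acid peaks. That happens on one setup, which can also overlook hundreds of mg/L of acid in kefir. Labs disagree, even using this column type, so test ours. Run each of the three compounds, then similar kefirs assayed to contain no less acid. If their peaks are missing, provisionally rename just those fitting an aroma standard. Only overlap warrants heating the drift tube to roughly 120 °C for diacetyl, or trying a polar column, with fresh standard runs. Today, we compare lids using the liquid results.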